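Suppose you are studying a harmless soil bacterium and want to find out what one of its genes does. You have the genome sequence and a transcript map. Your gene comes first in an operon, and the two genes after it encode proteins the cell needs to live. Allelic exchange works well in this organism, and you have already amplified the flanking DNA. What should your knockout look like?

An in-frame deletion is not automatically safe here. It can remove an internal promoter or destabilize the message, starving the cell of essential products, so your dispensable gene looks essential. Check the locus in relatives. Where in-frame deletion fails, as at Pseudomonas aeruginosa lbcA-lolB-ipk, substitute a resistance cassette with its own promoter and no terminator, facing the same way as the operon, and leave it there. Without precedent, build both designs. The promoter may sustain the downstream genes, but that explanation is untested, so compare their transcripts with wild type.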